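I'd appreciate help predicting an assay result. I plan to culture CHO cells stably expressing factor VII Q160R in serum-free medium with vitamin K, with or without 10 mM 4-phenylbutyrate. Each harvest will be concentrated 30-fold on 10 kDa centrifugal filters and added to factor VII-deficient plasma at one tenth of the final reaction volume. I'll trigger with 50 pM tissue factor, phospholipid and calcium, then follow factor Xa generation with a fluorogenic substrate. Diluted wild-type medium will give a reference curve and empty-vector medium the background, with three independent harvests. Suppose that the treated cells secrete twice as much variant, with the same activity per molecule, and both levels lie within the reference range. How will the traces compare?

Phenylbutyrate carryover is worth sizing up, since only the treated samples contain it. It passes freely through a 10 kDa filter, so it stays near 10 mM while factor VII is concentrated, giving about 1 mM in the reaction. Plasma albumin will bind much of that. It is a weak calcium binder and absorbs negligibly at the usual substrate wavelengths, so it is unlikely to mask or mimic a twofold difference. Spiking untreated concentrate to 10 mM would confirm this.

The other consideration is that 50 pM tissue factor can become saturated, leaving extra factor VII with little effect. That would matter on the plateau of the dose response, but your samples fall within the reference range, which I take to mean its responsive part.

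I would therefore expect the treated sample to show a shorter lag and a steeper rise in fluorescence, with an earlier and probably higher factor Xa peak in the derivative trace. Both samples should exceed the empty-vector background. The raw slopes need not differ twofold, and final fluorescence may converge if substrate runs out. Read against the wild-type curve, the treated harvest should have roughly twice the activity, reflecting greater secretion.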